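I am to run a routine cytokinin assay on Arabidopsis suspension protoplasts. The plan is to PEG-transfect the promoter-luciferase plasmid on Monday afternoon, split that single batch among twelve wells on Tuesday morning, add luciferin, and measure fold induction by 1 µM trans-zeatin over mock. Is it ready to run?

Uneven transfection is the obvious worry, but treated and mock wells come from one batch.

What bothers me is taking an inactive state on trust. Things labelled inactive often keep working enough to shrink a comparison. I remember the bacterial RNA polymerase mutant meant to lose a binding site for the stress signal ppGpp: it understates the site's importance, possibly because some binding survives.

My equivalent is a plasmid expressed all night without hormone. The luciferase probably piles up in every well, so I would report far too little induction.

The plan needs changing, then. Waiting until Tuesday would bury most of the response in background, even with the cells' own genes responding normally. I'll finish the washes at 9 a.m., split the cells and add 200 µM luciferin at 3 p.m., read the baseline, and add zeatin at 4 p.m., leaving the reader running into the evening.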